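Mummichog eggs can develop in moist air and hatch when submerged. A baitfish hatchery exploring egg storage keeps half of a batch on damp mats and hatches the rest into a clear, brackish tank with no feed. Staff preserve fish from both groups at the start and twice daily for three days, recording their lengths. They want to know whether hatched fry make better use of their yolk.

Only the tank fry can reach microbes and debris.

Question 1. Why does that matter?

Unfed larvae may have full guts and feces within two days, while siblings out of water remain yolk-rich. Evidence comes from one frog species, so check these fish.

Question 2. How should staff check?

They should examine both groups' guts microscopically, scoring yolk, foreign matter and feces separately.

Question 3. When does extra length indicate faster or better yolk use?

It does so when it precedes ingestion. Otherwise, feeding remains a possible cause too.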